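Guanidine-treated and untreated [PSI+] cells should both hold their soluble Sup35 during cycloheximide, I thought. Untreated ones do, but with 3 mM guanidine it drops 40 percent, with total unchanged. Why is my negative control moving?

Most likely nothing is wrong, because guanidine controls for Hsp104 activity but does not freeze the soluble pool. In untreated cells, a flat line can mean that Sup35 joins aggregates about as fast as Hsp104 releases it. Guanidine inhibits Hsp104 while existing fibre ends keep capturing monomer, and cycloheximide prevents replacement. Soluble Sup35 therefore falls while the total stays constant.

There are three explanations worth separating, in this order:

- Continued capture of monomer is the likeliest, and it should occur only in [PSI+] cells. Long guanidine pretreatment can exaggerate it by enlarging the starting soluble pool, so compare absolute time zero values and add both drugs together.
- If you define soluble by centrifugation, small polymers may be leaving the supernatant as they grow without being fragmented. Measure true monomer by comparing unboiled and boiled SDS samples, or spin harder, around 100,000 g for 30 minutes.
- The drug combination or sample handling could be causing loss unrelated to the prion. This would also appear in [psi-] cells, and would call for a shorter chase and cold, identically timed processing.

The quickest test is to run isogenic [PSI+] and [psi-] cultures in cycloheximide, with and without guanidine, sampling at 0, 30, 60 and 120 minutes. Split each starting culture just before adding the drugs, and measure total, soluble and pellet fractions. If only the guanidine-treated [PSI+] cells lose monomer, you have good evidence for capture by prion aggregates. Don't worry if the pellet barely changes, since it already holds most of the Sup35 and the gain may be too small to see.

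If the result is ambiguous, inhibit Hsp104 independently by briefly inducing a dominant negative ATPase mutant before the chase, which should reproduce the drop. From then on, use [psi-] cells as the control that should stay flat, and treat the guanidine curve as your baseline for inhibited Hsp104. The gap between treated and untreated curves estimates the Hsp104 contribution.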